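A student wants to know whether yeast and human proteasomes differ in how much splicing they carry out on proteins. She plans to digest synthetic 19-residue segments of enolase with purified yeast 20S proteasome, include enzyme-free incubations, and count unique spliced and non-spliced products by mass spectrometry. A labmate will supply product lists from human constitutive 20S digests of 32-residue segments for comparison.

Report terminal and internal products separately for both enzymes.

Question 1. Why not compare overall percentages?

Answer. With constitutive 20S, about half of the products that preserve a substrate end are scored as spliced, but only around an eighth of internal ones are. Short substrates therefore overstate protein splicing, and her shorter segments could create an apparent species difference. The pattern is not established for yeast, but separating the classes takes little effort.

Question 2. Is subtracting the enzyme-free products enough cleanup?

Answer. No. Proteasomes cut synthesis impurities into apparent splice products that never form in that control. She should also find faulty precursors, especially deletions, in the undigested substrates, reject products sharing their junctions, and confirm key products with separately synthesized material.

Question 3. What should she calculate?

Answer. She should give both cleaned datasets one minimum length, such as eight residues. Products with the substrate's first or last residue, in either partner, are terminal, and all others are internal. She should then divide spliced by total sequences within each class and compare the datasets on those values.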